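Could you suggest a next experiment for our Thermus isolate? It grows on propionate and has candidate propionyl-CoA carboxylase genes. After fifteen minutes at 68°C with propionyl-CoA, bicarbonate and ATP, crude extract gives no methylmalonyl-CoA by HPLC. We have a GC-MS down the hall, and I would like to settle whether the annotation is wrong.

Rejecting the annotation now could mistake an unstable product for a missing enzyme. Hot extract can hydrolyze methylmalonyl-CoA before it accumulates or proceeds toward succinate, leaving methylmalonate, which your UV detector misses.

Search for that acid first. Repeat with [¹³C]bicarbonate, sampling at 0, 5 and 10 minutes. Dry without hot acid, derivatize with MTBSTFA, and measure m/z 290 by GC-MS, subtracting the natural contribution of about 24% of m/z 289. Use standards to distinguish succinate by retention time. Labeled methylmalonate that builds up only with ATP and propionyl-CoA shows that the activity is present.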